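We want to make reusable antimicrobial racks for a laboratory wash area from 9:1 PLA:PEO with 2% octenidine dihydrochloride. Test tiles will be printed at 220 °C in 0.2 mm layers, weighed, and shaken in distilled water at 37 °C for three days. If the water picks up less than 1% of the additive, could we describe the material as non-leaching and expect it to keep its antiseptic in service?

You would be using one liquid to speak for every liquid the product meets, presumably because it dissolves the additive as supplied. But an additive that has been through molten plastic may no longer dissolve as its label says. A poor solvent leaves even loosely held material in place, so the result looks like permanent retention.

Distilled water is likely to give your printed tiles just that reassuring result. You would call the antiseptic locked in, while the detergents around a sink might strip it out.

After processing at roughly 220 °C, octenidine can be only sparingly water-soluble and still biologically active, possibly because HCl is driven off. The same blend that yields under 1% to water can lose practically its whole load to 2 wt% Tween 20 in about three days. The evidence is narrow, so other surfactants need their own test.

Make Tween your first challenge, at 20 g per 980 g of water. Heat a little drug for five minutes at 220 °C, plus whatever filament-making involves, and measure its solubility in that solution at 37 °C. Give each tile at least 20 mL, and enough to dissolve three times its content of heated drug. Run water and your real washing solution beside it, each with its own standards and drug-free tiles. Claim retention only if release stays low in all three and extraction finds the drug still in the tiles.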